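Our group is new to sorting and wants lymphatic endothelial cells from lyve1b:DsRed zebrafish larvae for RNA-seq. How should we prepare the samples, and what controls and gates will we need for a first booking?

Start with 100 to 200 larvae at 5 dpf. Euthanize, digest in 0.25% trypsin with 2 to 4 mg/mL collagenase at 28 °C for 20 to 30 minutes, and pipette every five minutes. Quench with cold serum, strain at 40 µm, spin at 300 g and resuspend in PBS with 2% serum.

- Bring nontransgenic cells with and without DAPI, plus unstained DsRed cells.
- Gate on scatter, singlets, DAPI negatives, then DsRed against a green channel to exclude autofluorescence.
- Request a 100 µm nozzle, check purity, then collect a few thousand cells into lysis buffer.

Because lyve1b also labels veins, check prox1a enrichment by qPCR, and add a compatible prox1a reporter if you need purer lymphatics. Treat this booking as a pilot, then collect at least three independent clutches.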